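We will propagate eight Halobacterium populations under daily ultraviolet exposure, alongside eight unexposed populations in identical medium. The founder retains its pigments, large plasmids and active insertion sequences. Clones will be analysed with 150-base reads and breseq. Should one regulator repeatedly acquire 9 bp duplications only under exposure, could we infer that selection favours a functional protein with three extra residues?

Adaptation to the medium is the obvious objection, but the unexposed populations answer it.

My reservation is that the allele's size comes from reads too short to cross the genome's mobile repeats. A newly arrived repeat can go unreported, probably because its internal reads align to older copies. Your nine bases could thus be merely the target duplicated by an arriving element. Being divisible by three, they would suggest a subtly altered protein when selection may really favour its destruction.

A breseq call of "(9 bp)1→2" can represent an entire insertion sequence without mentioning one. Please classify duplications of about 8–11 bp as probable insertions until their structure is established. Inspect the clipped reads, then amplify the regulator from mutants and founder with unique flanking primers, allowing extension for several kilobases. An insertion typically adds 0.5–2 kb. Pursue the three-residue interpretation only where the product barely shifts and sequencing shows the two copies side by side.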